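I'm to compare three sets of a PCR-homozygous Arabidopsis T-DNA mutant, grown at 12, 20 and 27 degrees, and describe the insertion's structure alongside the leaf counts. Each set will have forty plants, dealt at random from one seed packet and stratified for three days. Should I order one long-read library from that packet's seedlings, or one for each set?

One sequence speaking for three groups gives me pause. Relatives with identical genotyping bands can differ in the DNA nearby, probably because their founders drew different versions from a mixed stock. Among T-DNA lines, that can make an unseen flanking duplication look like a knockout effect.

But this requires separate descent, with a cross or a single-plant selection standing between the groups. Mine have neither. They are random samples of the same packet, in the same generation. Even if the packet held several versions, these would be scattered across temperatures by chance, and no set would have a founder of its own to fix one.

I'll order the single library and sow as planned.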